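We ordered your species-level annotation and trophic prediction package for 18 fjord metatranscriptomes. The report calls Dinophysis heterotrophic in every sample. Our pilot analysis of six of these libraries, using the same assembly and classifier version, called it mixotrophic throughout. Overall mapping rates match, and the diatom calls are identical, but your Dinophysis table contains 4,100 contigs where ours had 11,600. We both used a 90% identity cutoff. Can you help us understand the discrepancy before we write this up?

The likeliest explanation is that we used different reference databases and our Dinophysis bin excludes transcripts that yours includes, so please hold off reporting it as heterotrophic. A bin captures only transcripts resembling its reference, so gaps look like unexpressed genes to the classifier. Dinophysis species with cryptophyte plastids are established mixotrophs, and losing almost two thirds of the contigs could easily change the call. Matching mapping rates and diatom calls fit this, since reference coverage varies by taxon, although we need to compare the files to confirm it.

Even at 90% identity, a different database, coverage requirement or lowest common ancestor setting can also move contigs to genus level or split them among Dinophysis species. Pooling at genus level should restore those, but will not fill reference gaps. Alternatively, your bin may include transcripts from its prey, Mesodinium, or from cryptophytes, which could produce the expected call for the wrong reason. Another possibility is an expression or length filter applied only in our run.

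The quickest test is to look up the roughly 7,500 missing contigs in our full annotation table. Unassigned contigs suggest reference gaps, other dinoflagellate labels suggest splitting, ciliate or cryptophyte labels suggest prey, and complete absence suggests filtering. Check where the photosynthesis Pfams went in particular.

Please send us your contig list, database version and assignment settings so that we can rerun the six shared libraries against each database with identical settings, then vary the assignment rules. We will also check the calls against each bin's photosynthesis and digestion pathway expression. If the call remains sensitive to the database or reasonable settings, report it as unresolved.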